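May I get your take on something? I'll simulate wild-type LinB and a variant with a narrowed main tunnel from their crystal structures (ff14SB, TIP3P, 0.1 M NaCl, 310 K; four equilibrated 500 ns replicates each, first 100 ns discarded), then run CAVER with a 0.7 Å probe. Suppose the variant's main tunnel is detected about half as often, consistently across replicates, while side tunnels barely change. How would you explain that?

I'd say the substitution makes the main tunnel spend more time closed, with little compensation from the side routes. CAVER counts a tunnel only when the probe fits along its whole length. The bottleneck fluctuates as side chains move, so narrowing it pushes more snapshots below 0.7 Å. Agreement across four replicates argues against one trajectory simply getting stuck.

Could TIP3P be responsible? It diffuses too quickly and could shift hydration and absolute opening frequencies somewhat. But both proteins share that water, and you're comparing geometric occupancy rather than transport rates. To create this result, it would have to halve the opening of one tunnel in just one protein, exactly where you've introduced a physical constriction. The unchanged side tunnels also argue against a general distortion, so I wouldn't change the interpretation for that.

I'd report a roughly twofold reduction in main tunnel opening at this probe radius, and show the bottleneck radius distributions and lining residues to locate the constriction.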